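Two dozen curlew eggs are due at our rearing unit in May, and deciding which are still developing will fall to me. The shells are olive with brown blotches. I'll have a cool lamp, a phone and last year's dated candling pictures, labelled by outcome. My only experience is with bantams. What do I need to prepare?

My bantam habit would be to reject anything without veins, but these dark shells may hide them, and they may be obvious for only part of incubation.

Crested ibis eggs offer another lead. In phone pictures of those, a crisp line around the air cell is a strong sign of life. It develops over Days 7–12, and an indistinct line later favors a dead or infertile egg. For curlews I'll treat it as a cue worth recording, with unknown accuracy and its own schedule.

So my main preparation is to arrange last year's pictures of eggs that hatched by age. I expect the youngest to lack a crisp line. At any age when those survivors often show no line or no veins, that absence won't count against a new egg.

In May I'll photograph both ends daily in the dark, taking under 3 minutes, and log the line, veins and pointed-end shadow together. An egg that falls behind my reference series stays in until I've candled it again and found stopped growth, wandering shadows or fluid slipping into the air cell when tipped.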